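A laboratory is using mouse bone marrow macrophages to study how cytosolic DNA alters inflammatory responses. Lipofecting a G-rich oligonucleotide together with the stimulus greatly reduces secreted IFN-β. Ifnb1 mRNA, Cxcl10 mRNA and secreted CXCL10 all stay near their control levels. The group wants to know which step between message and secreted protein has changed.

Secreted protein is roughly mRNA abundance multiplied by translation per message and by the fraction exported and surviving. Each gene has its own translation term. Steady CXCL10 therefore says nothing certain about other messages, and in human monocytic cells it can escape a global shutdown that silences interferon. Whether mouse macrophages do likewise needs testing.

Messages carrying more ribosomes sediment farther, which makes translation observable. About eight hours after transfection, add 100 µg/ml cycloheximide and separate cytosolic lysate on a 10–50% sucrose gradient. Polysome loss at 254 nm reveals global shutdown.

For individual messages, collect four fractions and add equal foreign RNA before extraction. Each PCR cycle approximately doubles the product, and target and spike share extraction losses, so the target amount is proportional to q = 2^(Ct_spike − Ct_target). Dividing q by its sum across fractions removes overall abundance.

Compare these distributions against an equal-mass control with thymines replacing the terminal guanines, including untreated cells and viability measurements. Lighter Ifnb1 with heavier Cxcl10 indicates escape. Normal translation points toward export, stability or assay interference.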